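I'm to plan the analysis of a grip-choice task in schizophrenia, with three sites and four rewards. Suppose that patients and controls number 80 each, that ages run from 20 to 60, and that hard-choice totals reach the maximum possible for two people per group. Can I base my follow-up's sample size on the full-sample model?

I'd be relying on an estimate that merges individuals, and any who ignore reward will dilute it. Fatty acid labelling in trypanosomes vanishes that way, probably swamped by unlabelled fat.

Always-hard responders can be about three times as numerous among patients, faking low-reward willingness and hiding a high-reward deficit. That calls for reporting with and without them. Labs get mixed results, so the thing to check is my own count.

The distortion needs a sizeable or lopsided subgroup. Two in 80 on each side is rare and balanced, which is when it matters little. I'll fit the ordinary mixed model to everyone and use its estimates to simulate power.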